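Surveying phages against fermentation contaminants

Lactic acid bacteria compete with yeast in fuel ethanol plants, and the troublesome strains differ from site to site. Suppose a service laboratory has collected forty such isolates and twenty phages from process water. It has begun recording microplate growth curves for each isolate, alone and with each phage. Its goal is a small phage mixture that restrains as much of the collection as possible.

A growth curve records the changing balance between cell multiplication, which clouds the broth, and lysis, which clears it. With some phages, clearing comes early. With others, the culture follows its control all the way into stationary phase and collapses only later. Because the traditional virulence index ignores everything after the control levels off, it gives this second group scores near zero, even when their host range is wide.

The remedy is to integrate all curves over a fixed 24 hours from infection and treat speed as a separate property. Rapid phages are seldom lost this way, since a substantial delay in growth removes enough area to register despite later recovery. The procedure has five steps.

1. Dispense 200 µL of exponentially growing cells at OD600 0.1. Add phage at a multiplicity of about 0.1, leaving replicate controls uninfected, and measure at 15-minute intervals.
2. Obtain R by dividing the 0–24 hour infected area by the matching isolate's control area. Values below 0.8 denote susceptibility, provided this working threshold falls beyond the spread of the controls.
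3. Express speed as the time at which the ratio of cumulative areas first passes below 0.8.
4. Combine phages whose host ranges complement each other, without excluding late lysers. Use early sequencing to eliminate temperate candidates.
5. Recalculate with the stationary-phase endpoint. Where the verdict changes, read the curve to tell delayed lysis from early lysis followed by regrowth.

Hits require confirmation by dilution plating, preferably with purified stocks, as lysates may contain bacteriocins or other inhibitors. Jumbo phages that show no plaques in 0.5% overlays should be retried at 0.3%. Broth has its own blind spots, including some siphoviruses and turbid-plaque formers.

Support for this approach comes from a few related Pseudomonas jumbo phages, so step 5 is the test of whether it matters for these hosts. Slow-growing isolates, or cultures still declining relative to controls at the final reading, justify piloting a longer incubation.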